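An inhibitor's apparent effect is the sum of everything it changes. If it also disturbs a process that pulls the other way, the expected fall can shrink, vanish or become a rise.

Aminooxyacetate is given to bacteria to stop an enzyme that makes hydrogen sulfide, yet cultures can release more gas. It probably also disables related enzymes that consume sulfide, while other producers keep working.

S0859 is applied to neurons to stop bicarbonate transporters, but can also silence the GABA-A receptors that restrain mature circuits. A change in firing may then be wrongly credited to transport. In both cases, one measurement hides two actions.

Exercise.

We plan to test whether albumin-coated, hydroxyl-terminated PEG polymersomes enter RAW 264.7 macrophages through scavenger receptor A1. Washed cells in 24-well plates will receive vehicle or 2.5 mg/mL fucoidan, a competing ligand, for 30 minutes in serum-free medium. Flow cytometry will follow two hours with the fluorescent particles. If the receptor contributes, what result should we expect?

Solution. The design reads one route's contribution from a blocker's effect on total uptake. As with gas release or firing, any second action will be folded into the answer.

Here fucoidan is the inhibitor, and its second action opposes the first, as in the bacteria. In these conditions it increases uptake of protein-free polymersomes, whether their surfaces are methoxy, hydroxyl or phosphate. The cause is unknown and the evidence limited. Expect coated uptake still to fall on this strongly albumin-unfolding surface, but the fall may understate the receptor's contribution.

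Saturating fucoidan is not neutral, so read its effect on coated particles against its effect on bare ones. Run both with and without it, keeping serum out. Subtract the matching cell-only background and divide median fluorescence with fucoidan by that with vehicle, within each biological replicate. A bare ratio above one with a coated ratio below one supports recognition of the protein. Similar rises give no evidence of it. If only the bare ratio rises and the coated ratio stays near one, report that blockade may be hidden, and test by receptor knockdown.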